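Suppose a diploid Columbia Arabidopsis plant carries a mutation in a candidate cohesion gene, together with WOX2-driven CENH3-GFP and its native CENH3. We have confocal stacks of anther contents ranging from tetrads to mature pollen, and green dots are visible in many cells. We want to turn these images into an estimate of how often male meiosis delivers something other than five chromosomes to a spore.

Start with what contributes to a count:

Dots = labeled centromeres − dots lost to merging + autofluorescent dots + extra dots from doublets.

Pooling all ages fails because these terms change during development. Meiocytes, tetrads and young spores typically contribute one autofluorescent dot, even without a transgene, until the mid-uninucleate stage. WOX2-driven labeling starts only at the late uninucleate stage. The first pollen mitosis then introduces doublets, followed by diffuse vegetative labeling and compact generative nuclei.

It follows that we should count late uninucleate spores, which are enlarged and vacuolate, with one decondensed nucleus and no doublets. There the last two terms vanish, leaving an error that runs downward. Six dots thus support a gain, whereas four require confirmation through meiosis II spreads and tetrad micronuclei.

Laboratories report mixed results, so test these premises by imaging reporter and nontransgenic bud series at identical settings. Then score whole-nucleus stacks, aiming for three replicates of at least 100 spores, and compare the mutant distribution with a normal diploid's.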